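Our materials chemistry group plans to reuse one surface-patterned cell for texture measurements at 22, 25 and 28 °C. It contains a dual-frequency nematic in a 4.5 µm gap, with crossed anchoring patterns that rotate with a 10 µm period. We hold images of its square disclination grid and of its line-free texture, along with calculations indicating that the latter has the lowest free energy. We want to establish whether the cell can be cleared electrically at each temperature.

The analysis begins by locating the crossover at each temperature, using dielectric data to find where the anisotropy passes through zero. Crossover increases with temperature, so settings chosen at 22 °C may miss it at 28 °C.

The clearing drive must travel through that frequency. A low-frequency field alone aligns the bulk vertically, but the grid is protected by an energy barrier and can partly recover afterward. Near crossover, the director fluctuates strongly enough to disrupt the lines.

Each run will therefore start above the measured crossover and sweep to below it at a steady 8 Vrms, leaving room for thermal drift. For a 1.7 kHz crossover, the range would be 5 kHz to 1 kHz. The operator will allow tens of seconds and watch the lines fragment, lengthening the sweep or adding voltage if some remain. Heating goes roughly as frequency multiplied by voltage squared, so neither will exceed what is needed. The drive will then stay below crossover, at 100 Hz to 1 kHz in that example, until the cell is mainly upright and line-free. It will then be turned off.

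Outcomes will be classified once the unpowered texture stops changing. Images without polarizers will accompany those between crossed polarizers, which can mask fine lines. Periodic remnants will mark a failed run. Occasional boundaries between shifted domains will be allowed, as will lines forced by anchoring defects, which this treatment cannot remove.

Between repeats, the operator will restore the square grid by applying low frequency and jumping at once to well above crossover, at roughly 14 to 20 Vrms. Skipping the low-frequency stage gives a diagonal network instead.

Existing evidence is only qualitative, so reliability will be tallied over repeated cycles at every temperature. Very long low-frequency holds have not been excluded as an alternative and can be checked by the same criteria.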